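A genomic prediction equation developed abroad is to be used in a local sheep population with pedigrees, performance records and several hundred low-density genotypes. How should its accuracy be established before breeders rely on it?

Test the predictions against local records from animals that played no part in developing the equation. First match marker positions and allele coding, then impute to the equation's density using a reference that includes local sheep. Genotyping 50 to 100 influential sires at full density is a useful start. Mask some of their genotypes, leaving those animals out of the reference, and aim for an imputation correlation above 0.9.

Next, fit a bivariate pedigree REML model to the prediction and the recorded trait, including ungenotyped relatives, contemporary groups and breed composition. The genetic correlation estimates accuracy. Estimate the prediction's residual variance, and the residual covariance if some animals have both values, because fixing them at zero treats imputation and pedigree errors as genetic and can bias the result. The prediction is fully heritable in theory, so if its heritability is clearly below one, check parentage, sample identity and imputation.

If the pedigree is shallow or REML is unstable, correlate predictions with adjusted phenotypes and divide by the square root of the trait's heritability. Either way, regress adjusted phenotypes on predictions in the same units. A slope well below one means the predicted differences need shrinking.

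Several hundred animals will typically give an SE of 0.10 or more, and worse for fertility traits, so publish intervals for each trait and add each new lamb crop. Recommend the equation only where combining it with existing pedigree breeding values predicts the youngest animals' withheld records better than those values alone.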